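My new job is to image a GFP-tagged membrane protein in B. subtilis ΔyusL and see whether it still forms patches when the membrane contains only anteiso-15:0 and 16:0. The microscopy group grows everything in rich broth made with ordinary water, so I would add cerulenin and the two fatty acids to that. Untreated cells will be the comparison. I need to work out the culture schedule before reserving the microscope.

An image won't tell me which chains are in the membrane, so I need to know that before I mount anything. On paper, two 1:20 passages leave 0.25% of the originals. But in heavy-water minimal medium, where this strain does end up with only the fed pair detectable, clearance and adaptation together are said to need five to eight. Broth could be different. That figure gives me a reason to check the arithmetic, and I'll have to find my own count.

First I'll titrate our cerulenin in the broth, since the effective dose is reported to differ between lots. The minimal-medium recipe gives me a starting point of 50 µg/mL, freshly made, with 8 mg/L of each fatty acid and 10 g/L fatty-acid-free BSA at 37°C. I want a dose that stops growth yet lets the fatty acids restore it.

Next I'll agree with the microscopists on how much of the other native chains we can tolerate, and save a starter pellet. I'll grow the fed culture to an OD600 of 0.8–1.0, dilute it 1:20, and repeat. Each round gets a recorded regrowth time and a washed pellet for GC/MS. Fed cells may well stay slower than untreated ones, so I'll judge steadiness against their own previous passages.

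A cerulenin flask without added fatty acids will run beside them. If it grows, I'll retitrate fresh inhibitor and restart. If it doesn't, inhibition is confirmed, although only GC/MS will show whether the unwanted chains have gone.

Should any persist, I'll keep passaging and analyze uninoculated broth with BSA to see whether I'm adding them myself. I'll also carry on if the composition passes while regrowth times are still drifting.

I'll run this pilot series first, then book the microscope for the passage at which both composition and growth qualify, and check a pellet from the imaged culture too.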